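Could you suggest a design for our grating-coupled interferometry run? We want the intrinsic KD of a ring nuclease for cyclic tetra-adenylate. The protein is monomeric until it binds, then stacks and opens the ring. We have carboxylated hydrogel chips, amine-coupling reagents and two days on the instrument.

The usual design loads the chip heavily for signal, but that can let neighbours stack and cleave. Product loss then reads as dissociation, potentially weakening apparent affinity by tens of times, whatever the optics.

Instead, couple about six twofold dilutions, starting at 1 µM protein. Fit each surface separately and report the KD where further dilution stops lowering it. Run a non-cleavable analogue throughout, which should stay constant and match that plateau. Support for this comes from a single enzyme, so let these controls establish whether yours is affected.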